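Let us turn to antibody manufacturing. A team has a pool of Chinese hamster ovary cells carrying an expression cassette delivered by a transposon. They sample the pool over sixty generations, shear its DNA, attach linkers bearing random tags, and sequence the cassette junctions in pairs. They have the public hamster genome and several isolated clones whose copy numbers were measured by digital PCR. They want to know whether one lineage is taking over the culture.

Ask yourselves what happens if we demand 95% identity across each read, as BLAT pipelines often do. We imagine losing scattered bad reads. But a lineage's reads all cover the same stretch of DNA, and if that stretch differs from the reference, we can lose the whole lineage, however large.

Judge the junction and the placement instead. Use BWA-MEM without that cutoff, insist on a perfect first three genomic bases and 60 or more aligned, and accept reads in repeats only with high mapping quality. List ambiguous placements separately, and pool positions within roughly seven bases.

Now, what do we count? Shear lengths are limited, so a dominant lineage uses them up and looks smaller, even with statistical correction. Count distinct random tags per site and divide by the total over sites. Even raw reads can do better than lengths for a leader.

This lesson rests on a single cell line, so test it in your hamster cells. A clone with k copies should show k major sites near 1/k each. Check known mixtures too, and then freeze your settings.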